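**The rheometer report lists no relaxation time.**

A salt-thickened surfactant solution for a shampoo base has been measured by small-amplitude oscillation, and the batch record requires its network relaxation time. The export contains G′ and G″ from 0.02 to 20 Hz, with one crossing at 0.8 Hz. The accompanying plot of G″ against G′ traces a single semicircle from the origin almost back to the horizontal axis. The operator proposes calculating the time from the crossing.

**Background.** These data arise when long, entangled micelles break and rejoin so rapidly that stress decays with one characteristic time. The solution then behaves as a single Maxwell element, whose moduli are equal at ωτ = 1.

**What to rule out.** In materials with two relaxation modes, including many biomolecular condensates, a crossing can give far too short a network time. This happens when the faster mode contributes upward of about 25% as much viscosity as the slower one, and the remedy is to fit both modes and take the longer time. A contribution that large would distort the plot of G″ against G′ or add a second arc or a pronounced rising tail. The nearly complete single semicircle shows that one mode dominates this batch.

**Action.** Use the crossing as proposed. Convert it to angular frequency, ωx = 2π × 0.8 ≈ 5.0 rad/s, and enter τ = 1/ωx ≈ 0.20 s in the record. Note the measurement temperature, and use a repeat loading to estimate precision as usual.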